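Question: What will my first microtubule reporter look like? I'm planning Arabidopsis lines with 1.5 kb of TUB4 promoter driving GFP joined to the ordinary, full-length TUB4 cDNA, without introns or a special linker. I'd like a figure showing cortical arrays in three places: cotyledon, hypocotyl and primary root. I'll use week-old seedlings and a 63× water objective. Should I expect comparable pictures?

Best answer: You're asking one tagged building block to behave alike in three kinds of cell. All three may produce it, but you get a picture of fibres only where enough is taken out of the soluble pool and built in. Cells regulate that step, so a single plant can give excellent contrast in one place and none in another.

You couldn't guess from first principles which panel will suffer, but for this fusion it is known. Expect filaments in the cotyledon and hypocotyl, and a cytosolic wash in the root. The figure would suggest that roots have hardly any cortical array, when it is simply unlabelled. Your linker and lack of introns are fine.

To get the third panel, mutate Thr166 of TUB4 to alanine. T166A strongly promotes incorporation, especially in roots, probably because that position can no longer be phosphorylated. Don't improvise with other phosphosite changes: T166D acts like wild type, and S314D and T366D send the fusion into the cytoplasm. Stay with your native promoter too, since those T166A lines have no reported growth defects, whereas 35S-driven GFP-TUB4 harms seedlings. Raise about ten independent lines, and pick among them by looking for distinct filaments on a dim background in the root.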